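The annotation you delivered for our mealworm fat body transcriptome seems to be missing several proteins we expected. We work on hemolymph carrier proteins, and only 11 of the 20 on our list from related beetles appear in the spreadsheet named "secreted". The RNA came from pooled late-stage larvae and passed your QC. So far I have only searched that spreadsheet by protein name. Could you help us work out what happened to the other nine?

The likeliest explanation is that most of the nine are present under other names or fell outside the "secreted" spreadsheet. Automated names come from database matches, so a familiar carrier can appear as "uncharacterized protein" or under a broad family name. Searching by sequence should settle it.

1. Download the protein sequences for all 20, preferably from Tenebrio molitor or Tribolium castaneum. The 11 you found will serve as positive controls.

2. Search them against the full predicted protein set with blastp, using an E-value cutoff of 1e-5. BLAST the best hits back against NCBI to check their identity, then look up their IDs in the spreadsheet. Any you find there were simply named differently. Several queries may hit one protein, since families such as hexamerins vary between species.

3. For proteins in the full set but not the spreadsheet, compare the N-terminus with the reference, and check that the reference itself has a signal peptide. A truncated transcript can lose the signal peptide, so try other isoforms in SignalP. A start predicted too far upstream, even in a protein labelled complete, can push the signal peptide inward so that it is called a membrane helix. In that case, trim to the closest methionine before the helix and rerun Phobius and SignalP. Accept the new start only if a signal peptide appears and the reference begins nearby.

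4. Search any still missing against the nucleotide assembly with tblastn. A hit here means protein prediction missed it, often through fragmentation or a frameshift. Very long transcripts, such as apolipophorin II/I, may be split across contigs.

5. If there is still no hit, map the reads to the corresponding genes in a published T. molitor genome. Good coverage points to an assembly problem, while few reads suggest low expression. Passing QC doesn't guarantee that every gene was expressed: vitellogenin, for example, is mainly made by adult females, and some hemolymph proteins come from other tissues. RT-PCR with a suitable positive control can check any that matter particularly.

If you'd rather not run the searches, send us the 20 names with species or accessions and we can trace them.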